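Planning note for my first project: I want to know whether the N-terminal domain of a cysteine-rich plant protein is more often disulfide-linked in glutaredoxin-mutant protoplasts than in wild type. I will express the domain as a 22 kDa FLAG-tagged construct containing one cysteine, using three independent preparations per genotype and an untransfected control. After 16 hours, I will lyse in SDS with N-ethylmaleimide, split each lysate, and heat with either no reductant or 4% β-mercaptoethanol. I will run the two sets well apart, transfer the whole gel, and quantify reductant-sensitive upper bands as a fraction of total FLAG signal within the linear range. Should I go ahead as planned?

We can start with what one cysteine allows. The construct cannot form an internal disulfide, so a link to another copy or another protein will move it above 22 kDa, to about 44 kDa for a homodimer. Reduction should return that signal to the monomer. A glutathione adduct adds only about 0.3 kDa and will run with the monomer, so we are measuring linkage to protein partners, which fits the question as posed.

Could we create those links during lysis? SDS unfolds the proteins and disables redox enzymes while N-ethylmaleimide caps free thiols, which suppresses both new oxidation and shuffling. Could leftover N-ethylmaleimide defeat the reduced control? At 4%, β-mercaptoethanol is roughly 0.57 M, far above the usual tens of millimolar of alkylator. Reductant could diffuse into neighboring nonreduced lanes, but we are running the sets well apart.

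Next we ask whether an upper band could mislead us. The untransfected control identifies endogenous proteins recognized by the antibody, and the reduced half distinguishes disulfides from other SDS-resistant species. Transferring the whole gel keeps large complexes in view. Large and small species may transfer with different efficiencies, but that bias applies to both genotypes. Taking a fraction of total FLAG within the linear range handles differences in loading and transfection efficiency, and three independent preparations will show whether a sizeable difference repeats.

Finally, an isolated domain need not behave like the cysteine-rich full-length protein, but our question concerns the domain, and both genotypes receive the same construct and the same protoplast handling.

The main routes to a false difference are already controlled, and we are left with little risk that would justify extra work. We should go ahead as planned.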